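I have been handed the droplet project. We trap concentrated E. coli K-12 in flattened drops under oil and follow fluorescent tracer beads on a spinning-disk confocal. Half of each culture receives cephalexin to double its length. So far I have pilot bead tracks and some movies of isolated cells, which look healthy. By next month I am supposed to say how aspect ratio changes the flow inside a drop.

Most people would start by overlaying bead velocity correlations for treated and untreated drops. That would answer my question if the drug changed only length. But cephalexin elongation can make cells expressing Antigen 43 aggregate much more strongly, and my beads cannot tell me whether single cells or clumps are pushing them. I cannot even be sure which way the error would go. The healthy isolated cells are no reassurance, since they have nothing to stick to.

I will work in this order.

1. I will image the bacteria themselves, treated and untreated, in the most crowded drops after the longest recording time. If both stay dispersed, I can keep this strain.
2. If they clump, I will test a deletion of flu, the Antigen 43 gene. If that cures it, both lengths will come from Δflu. Persistent clumps would send me looking for another adhesin.
3. I will check that the untreated mutant resembles its parent in collective flow and chemotaxis, then that the elongated mutant swims normally and remains separate.
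4. I will prepare matched volume fractions from about 0.0005 to 0.1 at several drop heights, measuring local density and swimming speed each time.
5. I will grid the bead velocities, Fourier transform them, and calculate E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where q is wavenumber and A is imaged area. The peak position q* in dense drops gives vortex size π/q*. Subtracting the dilute value from E(q*) gives the amplitude I will compare between lengths.

My instinct says that longer rods should organize better, but with adhesion removed I should be ready for weaker or equal collective motion. That expectation rests on limited evidence and may not carry over to drops. My height series will test it. Today I will look for clumps and request the mutant.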